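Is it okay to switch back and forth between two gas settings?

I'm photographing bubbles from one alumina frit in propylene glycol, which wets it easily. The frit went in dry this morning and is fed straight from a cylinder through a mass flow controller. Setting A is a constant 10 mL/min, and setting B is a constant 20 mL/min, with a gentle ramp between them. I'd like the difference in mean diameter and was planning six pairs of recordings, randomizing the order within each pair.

Yes, keep your randomized pairs. Interleaving causes trouble in viscous, wetting liquids when one condition is oscillatory flow. The reverse pulses probably drag liquid into the frit, leaving later steady bubbles undersized, so in that case all steady controls have to come first.

Both of your settings push gas continuously forward, and your frit has seen no oscillation, so that cause is absent. Let the size settle after each ramp, record, and average the six B − A differences in number-mean diameter. Random ordering will protect the comparison against slow drift.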